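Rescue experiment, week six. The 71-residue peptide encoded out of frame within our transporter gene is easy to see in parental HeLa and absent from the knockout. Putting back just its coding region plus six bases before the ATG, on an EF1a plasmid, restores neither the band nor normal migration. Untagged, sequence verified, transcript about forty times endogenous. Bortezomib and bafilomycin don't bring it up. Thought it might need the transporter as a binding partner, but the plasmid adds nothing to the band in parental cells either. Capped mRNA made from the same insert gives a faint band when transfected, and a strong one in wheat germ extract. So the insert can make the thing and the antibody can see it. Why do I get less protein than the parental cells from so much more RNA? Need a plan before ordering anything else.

I suspect ribosomes are scanning past your start. An internal ORF can need native sequence well upstream of its Kozak context. That need can be strong from a plasmid, weaker from transfected mRNA and absent in extract, which fits your results. How widely this applies is uncertain, so test it directly.

Clone everything from the native transcript's 5′ end through the peptide's stop. Make a second version with the upstream ATGs mutated, which may yield more and avoids making a transporter fragment. If your six native bases make a weak Kozak context, try a consensus one too. Compare protein and RNA against your present construct in knockout cells, using plasmids, since capped mRNA can understate the leader's benefit and extract can reverse it.

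Meanwhile, rule out missplicing. The full EF1a promoter contains an intron, and its strong donor can skip the normal acceptor for a cryptic one in your insert, removing the ATG while leaving the qPCR amplicon. A cryptic donor within the insert could do similar damage. Run RT-PCR on DNase-treated RNA from transfected knockout cells, priming in the vector's first exon and just before the polyadenylation site. The usual EF1a forward sequencing primer sits in the intron, so you may need a new one. Include a no-RT control and sequence every product, even one of about the right size. If you find an aberrant junction, destroy the site with synonymous changes, including the pyrimidine tract for an acceptor, or move the insert into an intronless CMV vector and recheck the RNA. Remove any upstream ATGs in the vector leader too.

The third possibility is that the natural peptide starts further upstream, perhaps at a non-AUG codon, and yours is an unstable truncation. Run the wheat germ product beside parental lysate on a Tricine gel before ordering. If the endogenous band is larger, preserve that upstream start in the new constructs.

Your fallback is the full transporter cDNA with its native leader. Disable the transporter with a stop downstream of the overlap, and compare it with a matching construct that also disrupts the peptide. Confirm the band before repeating the migration assay.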